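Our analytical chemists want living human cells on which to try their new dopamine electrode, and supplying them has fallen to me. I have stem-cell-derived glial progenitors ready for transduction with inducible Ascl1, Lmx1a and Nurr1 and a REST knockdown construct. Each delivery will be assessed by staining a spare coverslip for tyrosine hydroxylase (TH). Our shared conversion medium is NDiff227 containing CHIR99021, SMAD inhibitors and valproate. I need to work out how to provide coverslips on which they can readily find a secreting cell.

Above all, I must put these cells into B27/Neurobasal on day 3, with no CHIR99021, SMAD inhibitors or valproate. I will retain the usual trophic factors, and give 2 µg/mL doxycycline continuously from the day after transduction.

The shared bottle would give me convincing neurons, but something like ten times fewer TH-positive ones. The chemists could spend weeks blaming their electrode while placing it beside cells that make no dopamine. Plain NDiff227 is a weak compromise, since that base itself serves glial progenitors poorly.

My acceptance check at day 14 will therefore be the number of TH cells and their share of TAU-positive neurons, backed by DDC staining. Support for this medium is still narrow, so my first few batches will include coverslips in the shared recipe. Around day 21, I will verify potassium-evoked release independently with dopamine reporter cells.

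I should tell the chemists to expect immature neurons among dividing glia, which I will track with Ki67 and GFAP. If we ever start from skin fibroblasts, I must choose again, because they prefer another base and benefit from CHIR99021.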